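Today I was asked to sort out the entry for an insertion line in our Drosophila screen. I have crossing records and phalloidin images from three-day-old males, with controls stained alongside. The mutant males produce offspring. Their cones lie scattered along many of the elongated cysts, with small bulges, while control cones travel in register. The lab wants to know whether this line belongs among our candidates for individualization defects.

The usual first move is to judge from the phalloidin images, and here that is right. Those images mislead when tidy cones and large bulges are taken as proof of normality, since cones can travel without enclosing spermatids. Such a claim needs electron microscopy. This line already has scattered cones and small bulges, so I am in no danger of passing it as normal. The offspring are no contradiction, as any successful cysts can supply sperm. I'll tally affected cysts per male against controls and list the line as a candidate.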